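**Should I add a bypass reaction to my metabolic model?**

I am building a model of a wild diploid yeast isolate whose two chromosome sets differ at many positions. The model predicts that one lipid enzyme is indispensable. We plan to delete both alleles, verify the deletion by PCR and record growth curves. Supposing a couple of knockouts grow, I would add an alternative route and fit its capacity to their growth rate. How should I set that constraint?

A bypass asserts that your isolate can live without the enzyme, and those knockouts would not yet establish that. In a heterozygous diploid, all recovered nulls can have lost heterozygosity across most of the target chromosome while passing deletion PCR. This happens at *KSR1* in SC5314-derived *Candida albicans*, so check your isolate before fitting anything. You could otherwise be fitting the growth of a different genotype.

First type a few heterozygous markers beside the gene and on both arms in the parent, the nulls and unscreened clones edited by the same method. Then sequence the candidates with their immediate parent. Wherever the parent is heterozygous, plot alternate reads / total reads. Stretches that move from about 0.5 to 0 or 1 reveal the loss. In 500-base windows, 2 × mean window depth / median nuclear depth tells you whether one copy or two remain.

Fit the constraint only to nulls that keep the parent's heterozygosity and show nothing else suspect. Until you have one, leave the bypass out and mark the enzyme's essentiality as unresolved.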